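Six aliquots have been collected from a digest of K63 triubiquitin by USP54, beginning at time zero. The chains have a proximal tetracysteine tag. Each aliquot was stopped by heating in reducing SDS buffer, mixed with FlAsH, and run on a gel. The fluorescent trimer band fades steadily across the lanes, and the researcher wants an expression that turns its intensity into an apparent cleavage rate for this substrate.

The usual approach fits an exponential decay, which understates USP54 activity when FlAsH is present during digestion and impairs the enzyme. That circumstance calls for TAMRA–maleimide chains checked against unlabeled ones. Here, FlAsH arrived after denaturation, so it cannot have slowed cleavage, and the ordinary derivation holds.

If each intact trimer has a roughly constant chance of being cut per unit time, its concentration T obeys dT/dt = −k_obs·T. With uniform staining, background-corrected intensity I is proportional to T. Integration therefore gives I(t)/I(0) = exp(−k_obs·t). Fit the six intensities and report the apparent k_obs.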